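Historical Forel-Ule water colour records can lack the upper half of the scale for years, even though the values look valid. The scale joins the blue-to-green Forel set (classes 1-11) and the yellowish-to-brown Ule set (12-21). The warning sign is a long period with almost no classes of 12 or more, although Secchi depth shows that the water was sometimes very turbid. A trend fitted across the end of that period risks mistaking a change of method for browning. Screening for out-of-range values won't reveal the gap, and colour can still correlate with Secchi depth overall.

This pattern is known from thin evidence, in coastal monitoring with incomplete equipment records. Whether it affects other programmes, pooled archives or lakes isn't established, so check any long colour record.

One possible explanation is that crews seldom used the Ule set. Another is that turbid water really was greener then, perhaps with different blooms. Missing classes alone cannot separate the two, and the size of any bias is unknown.

Before testing a trend, remove values outside the scale. Then tabulate, by year and programme, how many samples were turbid and how many of those reached class 12. A Secchi depth of 2 m or less is a workable definition of turbid in coastal water. Find when high classes begin appearing consistently. They can turn up in isolated earlier years, so the first high reading does not establish routine use of the full scale.

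If high classes occur throughout, a missing Ule set is unlikely in that programme. If turbid samples are rare, the check says little, because clear seawater isn't expected to reach those classes.

If high classes are missing for years despite many turbid samples, look for equipment records. Logs that say nothing about equipment do not show that it stayed the same.

A workable course is to drop colour from the trend analysis and use Secchi depth, which tracks clarity but cannot establish browning. Check its resolution, because whole-metre readings can hide change where the Secchi depth is only 1-2 m.

If you need a colour trend, first try fitting it with and without the whole suspect period, and report both. Don't count on exclusion as a cure: it could remove a real change, and it doesn't establish that the later years are sound.

Unless records settle which sets were used, treat a colour trend across the boundary as unresolved, and either analyse Secchi depth instead or show the colour trend both ways.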